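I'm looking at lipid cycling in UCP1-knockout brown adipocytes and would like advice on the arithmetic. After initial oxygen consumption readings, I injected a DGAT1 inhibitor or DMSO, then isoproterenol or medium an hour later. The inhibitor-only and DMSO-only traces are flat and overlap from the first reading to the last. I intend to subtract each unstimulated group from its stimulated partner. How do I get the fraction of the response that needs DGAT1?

A quick subtraction would exaggerate inhibition if the inhibitor itself raised resting respiration without raising the peak, as thapsigargin can. Your inhibitor-only wells stay flat alongside the DMSO wells, so there is no such rise, and your plan is sound.

At the time of the isoproterenol peak, subtract each unstimulated mean from its stimulated partner. Divide the inhibitor response by the DMSO response, and subtract that ratio from one. Report this as the inhibitor-sensitive fraction. A reduction supports a role for DGAT1 once you have ruled out toxicity.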